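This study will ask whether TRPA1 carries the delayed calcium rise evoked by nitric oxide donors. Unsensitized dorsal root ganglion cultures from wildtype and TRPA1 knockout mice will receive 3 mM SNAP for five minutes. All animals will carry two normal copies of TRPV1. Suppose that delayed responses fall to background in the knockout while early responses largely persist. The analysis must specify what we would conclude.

We would conclude that TRPA1 mediates the delayed responses.

Assigning SNAP responses by genotype goes wrong when the deleted channel is TRPV1. Unsensitized mouse neurons lacking it also lose nearly all their slow TRPA1 responses, most of which withstand acute TRPV1 blockade. Because laboratories working with other agonists report different outcomes, a study of that genotype needs its own check against blocker-treated wildtype cells.

Our animals all retain TRPV1, and the loss runs in only one direction. Removing TRPA1 largely preserves TRPV1-mediated responses, as the surviving early signals would reflect. The ordinary genotype comparison therefore answers our question.

We will identify viable neurons by their response to high potassium and apply one prespecified response threshold, blind to genotype. Onsets within about one minute will count as early, and later onsets as delayed. For each mouse, we will calculate the responding fraction and mean peak amplitude in both classes. We will report genotype differences with confidence intervals, using the mouse as the replicate, and attribute a selective loss of delayed responses to TRPA1.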